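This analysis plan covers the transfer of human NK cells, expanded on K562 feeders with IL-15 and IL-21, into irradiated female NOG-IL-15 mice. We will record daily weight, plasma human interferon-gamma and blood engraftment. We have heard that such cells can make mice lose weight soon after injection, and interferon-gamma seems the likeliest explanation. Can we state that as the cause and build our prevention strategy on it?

We will do neither. Freshly harvested cells do cause a passing, donor-dependent weight loss and release interferon-gamma into plasma, but its causal role is unproven, and it may simply mark activation. We will report it as an association.

Prevention will rely on washing the cells and withholding all cytokines for the closing 2–4 days, which stops the loss without reducing engraftment. As laboratories' findings are mixed, a preliminary split culture will compare weight and engraftment with and without rest. Provided that resting holds up, every donor's cells will receive a wash and two days' rest.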